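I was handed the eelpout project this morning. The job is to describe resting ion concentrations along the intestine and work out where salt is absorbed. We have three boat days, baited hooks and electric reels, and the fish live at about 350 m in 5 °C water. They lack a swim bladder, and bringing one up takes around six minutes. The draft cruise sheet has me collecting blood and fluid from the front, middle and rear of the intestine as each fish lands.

What happens during those six minutes? Dragging probably drives seawater into the gut, swim bladder or not. That would raise anterior Na⁺, Cl⁻ and osmolality and dilute Mg²⁺, and I could mistake the resulting slope for absorption.

So I need aerated tanks at 5 °C aboard. I will dissect a few fish on landing to show the capture effect, but take resting values from the others after quiet holding. I don't know the shortest adequate wait, so I will stagger sampling from day nine and look for a plateau, always after four days without food or handling.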